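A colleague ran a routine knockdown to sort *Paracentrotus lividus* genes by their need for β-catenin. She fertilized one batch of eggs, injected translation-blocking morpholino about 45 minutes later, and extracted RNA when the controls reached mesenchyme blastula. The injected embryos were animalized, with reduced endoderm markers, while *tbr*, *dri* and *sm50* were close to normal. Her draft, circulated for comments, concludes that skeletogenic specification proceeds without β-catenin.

**Review**

The conclusion does not follow, because these embryos had 45 minutes in which to translate β-catenin freely. Protein from that period survives the arrival of a morpholino and probably persists longest in the micromeres. Skeletogenic activation in *P. lividus* requires β-catenin, but some 20 minutes of production satisfies the requirement as judged by qPCR. Animalization and reduced endoderm markers show only that the much longer production used by other lineages was interrupted.

The necessary revision is to deliver the morpholino into eggs before adding sperm. She should retain a 45-minute group and an uninjected group from the same parents, and assay all three near 10 and 15 hours. Loss of skeletogenic transcripts confined to the egg-injected group would demonstrate dependence on early synthesis. In situ hybridization for *tbr* is also worthwhile, since normal bulk levels can conceal disordered cells that never ingress.

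The 20-minute estimate has little replication and was obtained by photorelease, so she should verify it for injection before quoting it. Meanwhile, the draft can say only that these transcripts persist when translation is blocked from 45 minutes onward.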